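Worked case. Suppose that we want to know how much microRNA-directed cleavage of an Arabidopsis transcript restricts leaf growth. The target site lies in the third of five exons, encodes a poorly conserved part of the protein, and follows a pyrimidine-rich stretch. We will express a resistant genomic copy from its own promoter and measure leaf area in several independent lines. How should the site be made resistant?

The task calls for overwriting a recognition site inside a molecule that several systems inspect. An alteration that hides it from one may expose it to another, so that it is still lost, though for a new reason.

Synonymous mismatches are the customary choice. Here they would sit downstream of intron donors, in a context that might favour a new splice acceptor. A yeast transcript recoded to escape a nuclease can acquire such a site and give weakened rescue, probably because splicing leads to decay. Whether this plant gene would behave similarly is unknown. If it did, a modest leaf phenotype would be mistaken for a modest role of the microRNA, although cleavage had ceased.

We therefore choose synonymous codons that create no acceptor motif, reading across both flanks. We also build a small in-frame deletion within the site and check its protein's function. For each, we confirm resistance and sequence RT-PCR products spanning the upstream donors and downstream acceptors. If the substitution has the weaker effect, we test whether removing the implicated donor restores it. Since a point mutation would spoil normal splicing, we remove that intron precisely, from the control and both resistant constructs. The final estimate comes from an allele that makes no new junctions.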